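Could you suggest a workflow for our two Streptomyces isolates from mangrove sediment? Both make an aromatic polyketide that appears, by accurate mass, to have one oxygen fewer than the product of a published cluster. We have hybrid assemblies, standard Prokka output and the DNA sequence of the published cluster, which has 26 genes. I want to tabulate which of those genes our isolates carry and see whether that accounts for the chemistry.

The usual route is to pass Prokka's GenBank output to antiSMASH, but that can make an intact gene look lost. By default, Prokka rejects coding sequences overlapping an RNA prediction, including a questionable antisense tRNA. antiSMASH inherits the hole even with gene finding enabled. A falsely missing oxygenase would fit your masses so well that you might never question it.

Change the input first. Use unannotated DNA for both isolates and for the published cluster, whose annotation could also have omissions:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir mangroveA_out mangroveA.fasta`

Next, pair the genes by protein similarity and order. Keep the published names, and transfer your locus tags by position and strand.

Before reporting any loss, search the assembly with tblastn and inspect the interval between the flanking genes. If Prokka shows only a tRNA there, rerun it with `--cdsrnaolap`. Should a full-length frame return, with close homologues at the same position, score it as present with an annotation conflict. Whether it makes an active enzyme remains a question for the bench.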